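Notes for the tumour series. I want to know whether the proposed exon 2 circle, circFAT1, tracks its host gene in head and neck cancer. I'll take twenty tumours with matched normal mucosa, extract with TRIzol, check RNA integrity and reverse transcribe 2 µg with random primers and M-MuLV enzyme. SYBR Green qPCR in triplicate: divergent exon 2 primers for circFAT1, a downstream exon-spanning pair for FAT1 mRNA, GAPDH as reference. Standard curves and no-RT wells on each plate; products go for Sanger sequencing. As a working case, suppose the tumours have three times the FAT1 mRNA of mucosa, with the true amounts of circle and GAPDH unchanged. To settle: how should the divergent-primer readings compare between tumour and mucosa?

Divergent primers face away from each other on ordinary FAT1 mRNA, so they amplify only where the end of exon 2 is joined to its start. Random priming will copy the circle despite its lack of a poly(A) tail.

Could the extra linear RNA supply that junction through template switching or trans-splicing? Any such signal would rise with FAT1 expression, but it would have to be a sizeable share of the total to matter. As a rough guide, a 5% share in mucosa, tripled in tumour, gives only a 1.1-fold reading, within qPCR scatter. Both processes are generally rare. Switching also favours short repeats and has no particular reason to join the exact splice sites, so Sanger sequencing should expose it. Nothing here suggests either would rival true back-splicing.

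The FAT1 mRNA assay should come up about 1.6 cycles earlier in tumours, and the circle-to-mRNA ratio should fall to about a third. The GAPDH-normalised divergent-primer readings should be about equal in tumour and mucosa, with a ΔΔCt near zero.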